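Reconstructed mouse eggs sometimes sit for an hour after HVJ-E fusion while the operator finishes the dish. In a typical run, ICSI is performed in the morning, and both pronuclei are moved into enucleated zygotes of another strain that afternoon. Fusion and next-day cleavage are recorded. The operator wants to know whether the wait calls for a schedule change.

No change is needed. Waiting matters when unfertilized metaphase II eggs receive a spindle, because manipulation can activate them before sperm arrives. The remedy there is ICSI followed immediately by transfer, although reports from different labs conflict and you should compare both orders yourself before adopting it.

Your cells already have pronuclei, so they have been fertilized and have finished meiosis. Confirm fusion, wash thoroughly, and culture as usual. Divide the number that cleave by the number fused, and compare with zygotes that received ICSI alone.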